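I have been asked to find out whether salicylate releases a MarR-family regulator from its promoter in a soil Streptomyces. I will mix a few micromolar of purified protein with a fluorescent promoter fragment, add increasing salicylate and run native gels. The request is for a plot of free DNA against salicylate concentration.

That plot alone won't tell me where any extra DNA came from. Micromolar His-tagged Csa3, an archaeal regulator, precipitates with DNA, and its ligand raises free probe while the shifted band persists. Whether my protein does this is unknown, but the controls are cheap.

I'll run unrelated DNA of similar length beside the promoter, at equal input, with and without salicylate, and image the wells too. I'll divide the free, complex, well and smear signals by the DNA-only lane's total, because normalizing within a lane would hide losses. One minus their sum is the missing fraction.

If binding is specific, wells are clear, signal is conserved and lost complex accounts for the gain, I'll make the requested plot and report release. If the complex holds while well or missing signal falls, or unrelated DNA responds similarly, I'll look for precipitate with and without salicylate. I'll then spin the samples, check how much protein and DNA remain, and claim release only if salicylate weakens promoter binding in the cleared solution.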